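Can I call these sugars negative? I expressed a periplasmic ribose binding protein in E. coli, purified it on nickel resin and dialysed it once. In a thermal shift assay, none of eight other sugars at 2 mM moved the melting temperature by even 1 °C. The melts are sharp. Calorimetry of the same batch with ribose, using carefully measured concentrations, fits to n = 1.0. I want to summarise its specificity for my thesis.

Yes. The time to worry is when a binding protein may have kept a host metabolite through purification. Its true ligand can then give no shift even at millimolar concentration, yet give around 10 °C after exhaustive dialysis. In that case you would dialyse against four changes of buffer and retest the same sugars.

Your stoichiometry of 1.0, however, shows that essentially every site in this batch is available, so there is nothing to strip. Report that the eight sugars gave no detectable stabilisation at 2 mM, and carry on writing.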